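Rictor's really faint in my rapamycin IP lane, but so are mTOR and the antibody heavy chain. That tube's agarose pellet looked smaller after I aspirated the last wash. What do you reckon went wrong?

You most likely aspirated some beads with the last wash. Every tube got the same antibody, and rapamycin wouldn't reduce the heavy chain, so three faint bands and a smaller pellet point to lost material.

Repeat the vehicle and rapamycin IPs together, since Rictor to mTOR ratios from such faint bands won't reliably show a drug effect.

Next time, dispense 20 to 30 µL of well-mixed slurry with a cut tip. Remove washes by hand, leaving about 50 µL above the pellet, then spin again after the last wash and take off the remainder with a gel-loading tip. If the pellet is hard to see, bulk it out with plain agarose or switch to magnetic beads.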